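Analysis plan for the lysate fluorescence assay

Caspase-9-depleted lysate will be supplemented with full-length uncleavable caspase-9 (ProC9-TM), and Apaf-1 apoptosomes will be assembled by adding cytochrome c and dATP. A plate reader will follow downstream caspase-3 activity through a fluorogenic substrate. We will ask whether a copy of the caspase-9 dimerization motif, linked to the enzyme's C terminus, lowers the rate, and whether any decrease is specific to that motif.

Specificity will be judged against a scrambled tail that retains the motif's composition and linker. An F404D tail is unsuitable: the substitution breaks the native dimer interface, yet the tethered mutant motif still fully inhibits ProC9-TM in activated lysates. Reading fluorescence does nothing to remove that inhibition.

Every plate will carry unfused, native-tail and scrambled-tail enzyme at equal concentrations, with identical lysate, activator and buffer. Background-subtracted rates will be divided by the unfused rate. We will report sequence-dependent inhibition if the native tail lowers this ratio while the scramble stays near one.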